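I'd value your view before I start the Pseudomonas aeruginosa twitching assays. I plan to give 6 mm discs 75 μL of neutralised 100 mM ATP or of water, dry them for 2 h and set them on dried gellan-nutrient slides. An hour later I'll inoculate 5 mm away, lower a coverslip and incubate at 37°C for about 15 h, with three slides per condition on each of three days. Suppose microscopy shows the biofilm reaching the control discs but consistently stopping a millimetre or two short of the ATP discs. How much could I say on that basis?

You could say that the ATP-loaded discs locally inhibit biofilm expansion under these conditions, and a consistent gap across three days would be good evidence for that.

My first thought is whether the discs could wet the gel, since twitching is sensitive to surface moisture and 75 μL is a lot for a 6 mm disc. But the controls get the same volume, the same two hours of drying and the same hour on the slide. For moisture to explain the gap, the ATP discs would have to leave the gel substantially wetter or drier a millimetre or two away, many hours later. Any small difference in retained water should have spread through the gel well before the bacteria arrive, and the biofilm reaching the water discs shows that a soaked disc is no barrier in itself. I would let that go.

The ATP is neutralised, so acidification is not a likely explanation either. A small molecule diffuses a few millimetres through gel over these hours, so stopping just short of the disc fits a gradient that becomes inhibitory near its source.

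I would report the gap for each condition, using the three days as independent replicates, and describe it as inhibition of twitching-mediated expansion near an ATP source. That wording fits what you measured, without claiming a particular sensing mechanism or an effective concentration in the gel.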